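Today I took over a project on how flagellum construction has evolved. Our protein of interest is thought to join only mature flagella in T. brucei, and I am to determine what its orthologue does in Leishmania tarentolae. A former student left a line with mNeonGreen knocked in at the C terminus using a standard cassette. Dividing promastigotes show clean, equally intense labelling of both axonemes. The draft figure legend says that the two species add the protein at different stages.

Before I credit evolution, I have to exclude the construct. In T. brucei, a C-terminal tag can remove the old flagellum's excess of a late protein while axonemal targeting survives. The cassette displaces the 3′ untranslated region (UTR), which often governs expression, and the tag might also upset interactions that hold the protein back. The mechanism is untested, the examples are few, and C-terminal fusions can keep their asymmetry in Leishmania. I therefore need a direct check in this species.

1. I will read the construct map and write down which UTR was exchanged.
2. Above all, I will build a separate N-terminal line with the gene's own 3′ UTR. I will use mNeonGreen again, because a slow fluorophore could imitate late arrival. This construct will probably replace the 5′ UTR and may have effects of its own.
3. I will collect cells with two flagella from both lines. The posterior position used in procyclic T. brucei may not transfer, so I will choose cells whose growing flagellum is clearly shorter.
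4. For each flagellum, I will subtract background and divide the summed signal by length. I will then divide the new value by the old and graph this against new flagellum length for each line, drawing no conclusions from very faint cells.
5. If both graphs sit near one, incorporation during assembly is supported. If only the N-terminal line favours the old flagellum, I will suspect that the inherited fusion arrives too soon. An excess in the new flagellum would also need checking.
6. I will resolve any conflict by staining wild-type promastigotes with a specific antibody. Restoring the native 3′ UTR behind the C-terminal tag would help show whether regulation or the tag itself was responsible.

For now, the legend will say that this fusion can enter growing axonemes and that a difference between the species remains unconfirmed.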